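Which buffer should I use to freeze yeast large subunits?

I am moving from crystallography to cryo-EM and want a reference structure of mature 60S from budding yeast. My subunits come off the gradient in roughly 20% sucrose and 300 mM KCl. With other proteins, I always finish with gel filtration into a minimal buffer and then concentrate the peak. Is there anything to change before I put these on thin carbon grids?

Keep about 12% sucrose while concentrating and about 1.2% when freezing, and skip the gel filtration. Although sugar costs some contrast, separated subunits can stick together or partly unfold without it. It may shield them from the filter membrane or the air–water interface.

Make a single sixfold dilution, calculating each solute in the diluent as (6 × target − pool)/5. For you, that means 10.4% sucrose and 60 mM KCl, together with 20 mM HEPES pH 7.5, 2 mM MgCl₂ and 2 mM DTT. Bring the mixture to roughly 2 µM by ultrafiltration. At the plunger, mix one part stock with nine parts sugar-free grid buffer.

The optimum is unsettled, and the guidance comes from human 60S, so compare aggregation and contrast at a few neighbouring concentrations.

Also, do not let the resolution figure reassure you. Particles on continuous carbon can reach 2 Å in the centre while their exposed rRNA is damaged. Should outer helices be missing, make another batch with more sucrose. If they return, the preparation was the likely cause.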